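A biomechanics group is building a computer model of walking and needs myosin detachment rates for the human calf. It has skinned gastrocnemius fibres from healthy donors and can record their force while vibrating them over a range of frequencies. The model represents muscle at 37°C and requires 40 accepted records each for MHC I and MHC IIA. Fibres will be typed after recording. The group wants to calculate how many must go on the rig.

A usable record arises when a fibre is of the wanted type and passes the quality checks. If that type's share is p and its exclusion fraction is e, testing N fibres yields Np(1 − e) records on average. Obtaining n therefore takes N = n/[p(1 − e)].

It is tempting to set e very high for fast fibres, given their ATP demand and reputed heat sensitivity. However, damage probably depends strongly on attachment and movement, which the experimenter controls. Fix both ends with glutaraldehyde, clip the fixed regions, and activate once at 15°C. Warm while relaxed, supply ATP with a regenerating system, and limit oscillations to 0.05% of length. For three minutes at 37°C, e should then be near 0.05 for both types, so cooling is unnecessary.

Abundance now dominates. If the scarcer type makes up 35%, N is 121, or 130 with a cautious e of 0.12.

These allowances rest on limited evidence from thigh muscle. Check p on your gels, and check e by counting poor fits and tension losses above 10%.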